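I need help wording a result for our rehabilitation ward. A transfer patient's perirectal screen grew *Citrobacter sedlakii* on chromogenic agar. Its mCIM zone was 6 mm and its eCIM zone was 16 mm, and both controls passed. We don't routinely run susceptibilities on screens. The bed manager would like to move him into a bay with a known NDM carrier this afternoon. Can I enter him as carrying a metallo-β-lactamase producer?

Hold that label until you have checked the enzyme class directly. Repeat the mCIM using an imipenem disk and an imipenem-relebactam disk, and include known serine and metallo-β-lactamase producers. If relebactam brings back your isolate's zone while the metallo-enzyme control stays unchanged, a serine enzyme is likely. There are no validated cutoffs, so read against the controls.

Your species has a chromosomal class A enzyme, SED-1, which appears able to deplete meropenem at the mCIM's very high cell density. EDTA may widen the zone simply by holding back the bacteria. The evidence for this is limited, but a wrong label could needlessly expose him to NDM.

Today, report the zones as positive with carbapenemase and class unconfirmed, and keep him on precautions outside that bay. Order carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance plus a metallo-β-lactamase gene would confirm your reading.

Even if everything comes back low, susceptible and negative, finish the relebactam comparison before relaxing precautions, because an IMP-27 producer can look equally reassuring. Send the isolate for sequencing if doubt remains.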